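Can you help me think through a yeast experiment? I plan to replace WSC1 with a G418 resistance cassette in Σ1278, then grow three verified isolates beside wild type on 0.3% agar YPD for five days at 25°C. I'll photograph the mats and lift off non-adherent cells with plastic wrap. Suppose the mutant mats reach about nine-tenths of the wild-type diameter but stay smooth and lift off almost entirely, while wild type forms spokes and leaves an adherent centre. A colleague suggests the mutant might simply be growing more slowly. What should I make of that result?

Your colleague's idea is reasonable for a cell wall mutant, so consider how large a delay it would require. For slow growth to explain the result, the five-day mutant mat would have to be equivalent to a wild-type mat too young to have developed any pattern or adhesion.

The diameters argue against that. A mat at nine-tenths of the wild-type width covers about four-fifths of the area. If spreading is roughly steady, that corresponds to a lag of about half a day in five. Diameter is only a rough measure of growth, but the adherent centre and surface pattern develop progressively over days as a mat expands. A wild-type mat half a day younger would already have a textured centre that stays on the agar. Your mutant is smooth and lifts off almost entirely, including the centre, where cells have been sitting longest.

The conditions are also mild for this strain. Growth defects from losing Wsc1p show up mainly at high temperature or under wall stress, and you are using rich medium at 25°C. Three verified isolates behaving alike make a chance secondary mutation unlikely.

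The mutant may well grow slightly more slowly, but by far too little to account for the difference. You should conclude that WSC1 is needed for normal mat patterning and agar adhesion in Σ1278 under these conditions, and is largely dispensable for spreading.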